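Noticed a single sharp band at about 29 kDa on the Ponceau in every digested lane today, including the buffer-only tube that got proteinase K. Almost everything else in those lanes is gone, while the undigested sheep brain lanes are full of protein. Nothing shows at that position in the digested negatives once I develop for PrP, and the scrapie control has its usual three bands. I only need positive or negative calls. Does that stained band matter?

No, that band is the proteinase K itself, which runs at about 29 kDa. Its presence in the buffer-only tube shows it came from the reagent. The enzyme is fairly resistant to digesting itself, so it remains visible once most of the brain protein has gone.

Your digested negatives are clean and the scrapie control has its usual three bands, so go ahead and make your calls. The stained band is even a handy check that each tube received enzyme, though it says nothing about how much brain you loaded.

It does run near the top PrP band, so if a future antibody batch gives a lone sharp signal there, check the enzyme-only lane for cross-reaction before calling it positive.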